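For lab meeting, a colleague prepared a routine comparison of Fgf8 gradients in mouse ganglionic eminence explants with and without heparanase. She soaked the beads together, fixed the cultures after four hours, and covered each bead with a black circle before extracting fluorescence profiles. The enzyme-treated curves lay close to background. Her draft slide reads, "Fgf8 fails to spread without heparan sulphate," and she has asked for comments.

The black circles hide the measurement on which this conclusion depends. Removing heparan sulphate from the tissue can cost a bead roughly half its Fgf8 signal over such an incubation, while control beads stay bright. Nearly empty tissue at the end may have held more protein than controls a few hours before.

She should reopen the raw images and quantify a thin rim just inside each bead, less the equivalent blank-bead reading. Clipped pixels call for a shorter exposure applied to both groups. She should then repeat the cultures with fixation at one, two and four hours, and compare rims across treatments and times before looking at the curves.

Profile area and slope speak to tissue properties at the times when rims match. Where treated rims have faded, she should report that and rely on the earlier samples. Rescaling by the faded rim cannot be trusted, because the tissue was supplied throughout the incubation. For now, the slide should read, "Less Fgf8 is detected at four hours, and source and tissue contributions are unresolved."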